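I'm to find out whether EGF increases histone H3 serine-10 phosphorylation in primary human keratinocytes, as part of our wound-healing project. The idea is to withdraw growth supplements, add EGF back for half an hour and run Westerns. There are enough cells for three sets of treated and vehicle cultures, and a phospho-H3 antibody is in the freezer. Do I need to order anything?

One antibody could leave me with a false negative. In starved IMR90 fibroblasts, EGF's detectable 30-minute effect is on tails bearing dimethylated lysine 9, which at least one ordinary H3S10ph antibody cannot recognize. Keratinocytes may behave differently, and labs' findings disagree, so I'll check ours.

I'll probe the same vehicle and EGF lysates with our antibody and a peptide-validated H3K9me2S10ph antibody, comparing each loading-corrected signal with its own vehicle average. A rise in just the dual mark would mean ours overlooks the response. I'll order Millipore 05-1354 and the test peptides today.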